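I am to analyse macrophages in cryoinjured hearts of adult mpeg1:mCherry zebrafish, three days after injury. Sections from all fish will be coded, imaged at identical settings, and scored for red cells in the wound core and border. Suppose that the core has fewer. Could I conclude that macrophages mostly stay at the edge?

Uneven exposure is the obvious worry, but every image will share the same settings.

What bothers me is using a label to compare places that differ in damage. Where cells are most altered, their labels may be least dependable. Some mouse microglia lacking the actin regulator Arp2/3 lose much of the CD11b used to select them, for unknown reasons, so the most changed risk being overlooked. If core macrophages similarly lack mCherry, I would read an occupied region as empty.

I could not conclude that yet. This reporter covers essentially all leukocytes in healthy zebrafish retina but misses many apparent macrophages after acute lesions, and the heart needs its own check. I will count L-plastin-positive cells in both zones, whatever their mCherry status, and examine adjacent sections with Mpx and H&E. Wherever neutrophils are common, I will subtract their density before comparing core with border.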